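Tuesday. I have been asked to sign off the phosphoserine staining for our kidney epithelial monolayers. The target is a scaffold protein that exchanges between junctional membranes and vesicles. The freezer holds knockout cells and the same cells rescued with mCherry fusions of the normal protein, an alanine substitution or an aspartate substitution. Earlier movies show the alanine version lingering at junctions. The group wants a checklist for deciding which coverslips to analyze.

My instinct is to demand bright junctions in the normal rescue, but mCherry only tells me where the protein is plentiful. The lingering alanine version hints that phosphorylation goes with leaving. The phosphoform could be a brief vesicular population, and my instinct would discard good coverslips.

So I need to catch that population. I will find a recycling block that visibly accumulates mCherry inside, then compare treated and untreated cells for antibody intensity and tag overlap, keeping junctions and interior apart. Alanine and knockout cells get the block too, and I must check for relatives carrying the epitope.

Nor can I assume aspartate is a negative. If the antibody binds it, no phosphatase can remove the signal, so it could light up junctions that are blank in the normal rescue. I will run all three proteins on a blot beside a phosphatase-treated sample. Should aspartate be recognized, with alanine and dephosphorylated lanes faint, it becomes my candidate staining positive.

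Cutoffs will come from repeated control runs. The precedent is thin, and the block might itself induce phosphorylation, so I will claim no mechanism.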